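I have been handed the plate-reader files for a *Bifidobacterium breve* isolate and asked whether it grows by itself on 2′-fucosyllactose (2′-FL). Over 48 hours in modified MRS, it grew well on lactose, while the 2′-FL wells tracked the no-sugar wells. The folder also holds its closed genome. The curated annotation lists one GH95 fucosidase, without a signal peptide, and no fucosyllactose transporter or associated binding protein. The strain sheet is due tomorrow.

Do I have a reason to distrust this curve? A basal medium can hide sugar use. Some clostridia gain nothing from 2′-FL in Reinforced Clostridial Medium, yet consume it in yeast-Casitone medium, and good growth on a simple sugar would not warn me. An unexplained negative would therefore send me to a second medium and a residual sugar assay.

The GH95 gene catches my eye, but it points towards the medium mainly when enzyme and sugar can meet. Either the enzyme has to be secreted, or a transporter has to bring the sugar in. This isolate has neither route. Its fucosidase is predicted to stay in the cytoplasm while the 2′-FL stays outside, and a different broth cannot supply missing transporter genes. The flat curve is what I should expect from this genome.

I will do the ordinary comparison with the no-sugar wells and prepare no further media. The sheet will say: "The isolate showed no growth on 2′-FL in pure culture in modified MRS over 48 hours, consistent with an intracellular GH95 and no fucosyllactose transporter."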